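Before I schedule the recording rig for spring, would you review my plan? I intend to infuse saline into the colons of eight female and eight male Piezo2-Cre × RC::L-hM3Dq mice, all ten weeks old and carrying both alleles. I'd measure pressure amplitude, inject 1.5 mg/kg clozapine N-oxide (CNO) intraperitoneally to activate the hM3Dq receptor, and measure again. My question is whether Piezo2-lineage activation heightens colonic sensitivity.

Don't inject those females. In this cross, your dose kills young adult females while sparing males, and anything above about 0.01 mg/kg causes labored breathing in females.

Use Piezo2-Cre mice lacking the hM3Dq allele. Dilute 5 µL of retrograde AAV-hSyn-DIO-hM3Dq-mCherry into 20 µL of saline and inject four colonic wall sites along 1 cm, 3 cm from the anus. After two months, record before and after 2 mg/kg intraperitoneal CNO, watching breathing. This avoids labored breathing but detectably sensitizes only males. Keep males as positive controls, and verify the females' expression postmortem.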